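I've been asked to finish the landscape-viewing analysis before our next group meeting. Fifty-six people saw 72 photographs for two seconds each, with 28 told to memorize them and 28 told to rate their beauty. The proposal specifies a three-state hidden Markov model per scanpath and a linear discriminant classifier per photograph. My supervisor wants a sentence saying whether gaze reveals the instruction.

My instinct is to fit, cross-validate and permute once. But the fits depend on random initialization, and every permutation would inherit the same ones. Even averaged over 72 photographs, a convincing p-value might disappear under another seed. The seed loop has to enclose the whole job.

First, I'll log twenty seeds before seeing results. Each gets a complete new set of models, always with three states ordered by one rule.

Second, 56 scanpaths per classifier can't support dozens of features. I'll use the leading principal component, admitting more only by nested cross-validation.

Third, I'll cross-validate every photograph under every seed. Held-out viewers contribute nothing to scaling, components or classifier, and the instructions are never scaled separately.

Fourth, I'll generate 2,000 reassignments of instruction among participants and repeat the cross-validation, reusing that same set for all seeds. Balanced groups should give about 50%. Anything substantially higher sends me searching for leakage.

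Fifth, I'll show all twenty means, medians, empirical chance levels and p-values. Keeping the best seed, especially per photograph, could manufacture an effect. The median may be steadier, but it needs its own permutation distribution, since skew can lift its null above 50%.

Sixth, for the requested sentence, I'll average over photographs and seeds, doing likewise for each shuffle. If b shuffled averages reach mine, p = (1 + b)/2,001. This pooled test is reasonable but not validated, so the full table stays beside it. I'll add seeds until the between-seed standard deviation divided by √(number of seeds) is small against the margin over chance.

If seeds disagree on significance, my sentence says the result is fragile. If they agree, I can claim computational stability, though replication needs new data. Multiple restarts might help, which I'd have to confirm across seeds.

Last, I'll compare fixation counts and durations, because instructions could change gaze in ways these classifiers miss.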